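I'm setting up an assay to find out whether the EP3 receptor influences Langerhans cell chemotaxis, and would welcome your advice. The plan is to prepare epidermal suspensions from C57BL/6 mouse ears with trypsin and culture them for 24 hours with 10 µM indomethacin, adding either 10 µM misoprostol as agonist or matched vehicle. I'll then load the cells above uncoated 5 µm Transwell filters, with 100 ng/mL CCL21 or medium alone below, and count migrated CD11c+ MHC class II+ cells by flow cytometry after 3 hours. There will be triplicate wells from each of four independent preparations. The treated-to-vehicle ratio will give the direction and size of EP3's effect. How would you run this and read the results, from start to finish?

My first question is whether a response to misoprostol means a response through EP3. That shortcut works in cells where EP3 dominates, such as a transfected line. Langerhans cells also have EP4, which promotes their maturation and migration, and neighbouring keratinocytes carry several EP receptors. Misoprostol's active acid binds mouse EP2, EP3 and EP4 at roughly tens to hundreds of nanomolar, so 10 µM should engage all three. EP3 mainly lowers cAMP while EP2 and EP4 raise it, so the competing effect could reverse the result. Indomethacin removes endogenous prostaglandins but adds no selectivity.

I worry less about toxicity, which is unlikely at this dose and shows up in viable counts. Trypsin could clip surface receptors, but 24 hours allows recovery and CCR7 induction.

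I would therefore not read the planned ratio as EP3's effect. Misoprostol may well increase migration through EP4 even if EP3 restrains it, and a ratio of one could reflect cancellation. I would keep the preparation and indomethacin but substitute sulprostone, titrated over roughly 1 to 100 nM. Because it also activates EP1, I would compare wild-type with Ptger3 knockout cells, or test reversal by the EP3 antagonist L-798,106, including antagonist alone. After culture, I would wash, measure viability and CCR7, and load equal numbers of live Langerhans cells. Your filters, CCL21 dose and three-hour run are reasonable. I would count migrants with beads, express them as a percentage of input, subtract medium-only migration, and calculate one ratio per preparation. A ratio below one that disappears with knockout or blockade means EP3 restrains chemotaxis, while a similarly dependent rise means it promotes it. A matching change in medium-only wells suggests altered general motility. Assigning the effect to EP3 on the Langerhans cells themselves would require purifying them before treatment.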